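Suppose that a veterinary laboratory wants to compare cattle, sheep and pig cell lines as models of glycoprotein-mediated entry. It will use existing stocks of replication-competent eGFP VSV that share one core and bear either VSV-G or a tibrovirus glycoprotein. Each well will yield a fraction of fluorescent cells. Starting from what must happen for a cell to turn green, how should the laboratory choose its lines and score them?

A hasty analysis would discard usable lines that resist VSV-G, or give them inflated scores.

A cell turns green only if the virus enters and the core then expresses eGFP. As a simple model, write the positive fraction as P(g) = E(g) × C, where E(g) is the chance of entry through glycoprotein g and C is the chance of expression afterwards.

Dividing by VSV-G gives E(g) / E(VSV-G). This compares lines fairly only if VSV-G enters them all equally well, and it does not. Human SNB-75 and RXF-393 cells resist it while certain tibrovirus glycoproteins infect them efficiently with the same core. The denominator can thus approach zero while C is high.

Since E cannot exceed 1, C is at least as large as the highest P. One strong envelope therefore validates a line, whereas uniformly low values leave E and C unresolved.

The pattern is known in certain human, bat and gorilla lines. For livestock cells, start by testing every envelope on every line at MOI 3, checking VSV-G negatives at 24 and 72 hours against background wells and a susceptible reference. Keep lines that any envelope infects strongly, and report 100 × P for each envelope.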